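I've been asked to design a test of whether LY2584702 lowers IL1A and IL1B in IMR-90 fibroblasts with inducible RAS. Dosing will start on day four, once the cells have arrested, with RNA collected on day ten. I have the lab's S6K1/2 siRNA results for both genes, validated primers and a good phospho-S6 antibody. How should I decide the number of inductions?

The obvious fear is that the drug will stop the cells from entering arrest, but they will already be arrested when it goes in.

I'm less comfortable that my only guide to effect size comes from a different way of interfering with the target. Removing a protein and inhibiting it need not give the same result, and seeing one substrate lose its phosphate doesn't make them equivalent.

If I sized this on the siRNA results and trusted the blot to justify it, I would run too few inductions. With a within-group standard deviation of 0.5 cycles, a halving needs about seven per group, while a 20% fall needs about 48. I could easily miss a real effect and then write off S6K.

In RAS-induced senescence, phospho-S6 simply doesn't track the cytokines. Depleting either kinase lowers them with the band almost unchanged, and this drug removes the band with only a slight fall in IL1A and IL1B. The explanation is still open.

I'll therefore assume 20%, as a judgment, and accept that I may detect nothing. That is 0.32 cycles. I'll split each pilot induction between vehicle and 2 µM drug, refreshed every two days, and take the standard deviation s of the paired ΔCt differences. For 80% power at two-sided α = 0.025 per gene, I need about 9.5(s/0.32)² + 3 pairs, or 18 if s is 0.4. Combined knockdown and 25 nM Torin1 will go alongside as positive controls.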